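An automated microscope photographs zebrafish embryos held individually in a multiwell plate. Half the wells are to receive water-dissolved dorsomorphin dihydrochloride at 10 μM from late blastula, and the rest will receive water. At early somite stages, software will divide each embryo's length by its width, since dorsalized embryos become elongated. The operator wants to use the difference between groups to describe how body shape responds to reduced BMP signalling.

Start from what generates the measurement. Elongation reflects dorsalization, which depends on inhibition within the tissue. The operator, however, sets only the concentration in the well.

Define the response as D = mean treated ratio − mean control ratio. A small D can arise because shape depends little on BMP or because little inhibitor reached the cells. Imaging more wells cannot separate these explanations.

The chorion lies between the bath and the cells, and leaving it on is reported to greatly reduce the otherwise moderate dorsalization from this regimen. It follows that chorions should be removed before dosing, and from controls too, so that handling is matched.

Digest them with 0.5 mg/mL pronase at about 3 hours until the first ones give way. Wash three times in E3, load the submerged embryos into agarose-coated wells pre-equilibrated with their respective solutions, and begin exposure at sphere to dome.

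The barrier explanation is untested, and the observation behind it is one laboratory's, without measurements. To examine it, calculate D separately for intact and dechorionated siblings. A clearly smaller intact value would support removal.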